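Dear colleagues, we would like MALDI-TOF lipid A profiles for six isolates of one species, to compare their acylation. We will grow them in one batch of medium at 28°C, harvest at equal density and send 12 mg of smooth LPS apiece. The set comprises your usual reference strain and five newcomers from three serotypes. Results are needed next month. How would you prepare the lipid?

Thank you. Growth conditions are the usual concern with acylation, but yours are matched. My attention goes instead to putting unfamiliar samples through a step tuned on a familiar one. Whatever sits furthest from that tuning tends to come out worst. In simulations, for example, one charge-scaling factor can describe magnesium binding well while making calcium binding too weak, inventing a preference.

Our equivalent is the release step: 1% acetic acid and 1% SDS at 100°C for an hour. A newcomer could give up only part of its lipid, and we might report that fraction's acylation as typical. Uncleaved LPS would be almost invisible in the spectrum.

Membership of the same species doesn't guarantee cleavage. A strain can require about four times the acid, SDS and heating time, though how often is unknown. We will therefore hydrolyse a small portion of each alongside the reference, and silver-stain a gel of treated, untreated and tenfold-diluted untreated LPS. A residual ladder fainter than the dilution suggests at least roughly 90% cleavage. Resistant samples will move to 2% of both reagents, then 4%, sampled hourly for four hours, and we will use the mildest effective treatment. For those isolates, please send an independent preparation so that we can confirm the profile using 1 M acetic acid.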